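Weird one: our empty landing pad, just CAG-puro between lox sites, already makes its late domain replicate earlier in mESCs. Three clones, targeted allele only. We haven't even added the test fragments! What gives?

Most likely CAG-puro itself is doing it. Strong promoters and their transcription can advance a late domain, and three clones shifting only on the targeted allele argue for a real cis effect. Puromycin may reinforce it by selecting cells that keep the locus active.

I'd proceed in this order:

1. Delete the cassette with transient Cre, provided your lox sites are compatible and in the same orientation. If they're heterotypic, exchange it for a short, promoterless neutral sequence. A return to late replication confirms the cause and gives you the proper baseline.

2. While those clones grow, check for readthrough into the downstream flank by RT-qPCR. Long transcripts could contribute, and a stronger terminator would reduce them, although CAG may act without them. Simply withdrawing puromycin is a poor test because CAG usually stays on.

3. If the allele stays early without the cassette, check for retained backbone, tandem copies or a rearrangement by copy-number PCR or long reads. Retarget if you find any, and otherwise try another site.

For the fragments, use an exchange that leaves no active marker behind. A pad carrying puro-delta-TK lets you select for cassette loss with ganciclovir. If a marker must stay, use human PGK, which usually leaves timing alone when its transcript is short and terminated. Mouse PGK can advance a late domain, so verify the species by sequence and retest the empty pad at your site. Compare each fragment with a neutral insert of similar length, and keep your present clones as a positive control, because they show that this domain can be advanced.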